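Water at 95°C seems a poor thing to pour over worms carrying fluorescent proteins. Nevertheless, brief exposure clears most of the gut's background fluorescence, nobody knows how, while reporters fixed in membranes generally keep their brightness and position.

A spider left for years in 95% ethanol looks equally unpromising as a source of RNA. It can still provide thousands of coding sequences, probably because dehydration slows decay, and because overlapping fragments suffice for assembly. In each case, the fate of the whole is a poor guide to the part being read.

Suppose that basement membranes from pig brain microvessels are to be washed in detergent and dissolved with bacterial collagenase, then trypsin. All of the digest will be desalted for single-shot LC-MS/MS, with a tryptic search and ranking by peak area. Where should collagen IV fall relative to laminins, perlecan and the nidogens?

The forecast concerns an abundant target after a destructive step, and such forecasts tend to be too gloomy because detection needs so little. Collagenase takes the place of heat or storage. The helix is largely lost to the search, but the resistant NC1 end domains probably remain readable, like the stretches of spider RNA. Placing collagen IV down with the nidogens would probably underrate it severalfold.

In retinal vessels treated this way, collagen IV is a leading component, with roughly 13–21% of matrix peak area against about 4% for nidogen 1. For pig brain, a high rank is a reasonable suspicion, to be tested on one preparation. Verify complete dissolution, sum the collagen IV chains, and look for α1:α2 near 2:1. If the signal is weak, examine the NC1 peptides before blaming collagenase.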